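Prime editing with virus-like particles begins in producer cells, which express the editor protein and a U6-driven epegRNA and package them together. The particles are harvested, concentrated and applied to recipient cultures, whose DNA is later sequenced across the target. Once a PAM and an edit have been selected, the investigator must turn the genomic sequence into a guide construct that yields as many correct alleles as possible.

The spacer should be exactly 20 nucleotides long. Copy the 20 bases immediately upstream of the PAM, and use them unchanged if the first is G. Otherwise, begin with the native sequence, even when it starts with T, and preferably build a second construct with G substituted at position one. Inspect the finished cassette, since software, vectors and overhangs can each introduce an additional G.

This departs from the convention of prepending G to favor U6 transcription. Continuous expression often tolerates that extension, but a particle carries a small, transient supply of editor for which guide is commonly limiting. The protruding base probably reduces loading and may delay nicking. At susceptible targets, editing can fall to roughly a third or a fifth of what is attainable.

The rule rests on a few loci in cultured cells, and neither 20-nucleotide design is known to be consistently superior. Produce both in parallel with the extended version, apply matched doses in a replicated series, and sequence about three days later. Compare them below saturation, scoring the proportion of all aligned reads that carry the correct edit without indels.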